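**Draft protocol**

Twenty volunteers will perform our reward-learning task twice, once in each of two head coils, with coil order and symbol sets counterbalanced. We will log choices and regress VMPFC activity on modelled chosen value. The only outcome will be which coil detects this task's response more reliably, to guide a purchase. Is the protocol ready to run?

**Comments**

Practice effects would be the obvious objection, but counterbalancing covers them. More interesting is the single predictor, since a fitted term absorbs correlated influences that the model omits. A polymer film that slides on its support, for instance, seems less viscous than it is if the fit forbids sliding. Here confidence, which climbs with chosen value and is tracked by VMPFC, may well enlarge the slope.

That misleads only when the slope is used to say what VMPFC represents. You are ranking coils, and both will see the same mixture of value and confidence. Whatever its proportions, the more sensitive coil detects it better. Proceed as drafted.

1. Scan each volunteer with both coils in the assigned order.
2. Fit the same chosen-value model to both sessions.
3. Compare detection statistics within participants, using one anatomical VMPFC mask.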